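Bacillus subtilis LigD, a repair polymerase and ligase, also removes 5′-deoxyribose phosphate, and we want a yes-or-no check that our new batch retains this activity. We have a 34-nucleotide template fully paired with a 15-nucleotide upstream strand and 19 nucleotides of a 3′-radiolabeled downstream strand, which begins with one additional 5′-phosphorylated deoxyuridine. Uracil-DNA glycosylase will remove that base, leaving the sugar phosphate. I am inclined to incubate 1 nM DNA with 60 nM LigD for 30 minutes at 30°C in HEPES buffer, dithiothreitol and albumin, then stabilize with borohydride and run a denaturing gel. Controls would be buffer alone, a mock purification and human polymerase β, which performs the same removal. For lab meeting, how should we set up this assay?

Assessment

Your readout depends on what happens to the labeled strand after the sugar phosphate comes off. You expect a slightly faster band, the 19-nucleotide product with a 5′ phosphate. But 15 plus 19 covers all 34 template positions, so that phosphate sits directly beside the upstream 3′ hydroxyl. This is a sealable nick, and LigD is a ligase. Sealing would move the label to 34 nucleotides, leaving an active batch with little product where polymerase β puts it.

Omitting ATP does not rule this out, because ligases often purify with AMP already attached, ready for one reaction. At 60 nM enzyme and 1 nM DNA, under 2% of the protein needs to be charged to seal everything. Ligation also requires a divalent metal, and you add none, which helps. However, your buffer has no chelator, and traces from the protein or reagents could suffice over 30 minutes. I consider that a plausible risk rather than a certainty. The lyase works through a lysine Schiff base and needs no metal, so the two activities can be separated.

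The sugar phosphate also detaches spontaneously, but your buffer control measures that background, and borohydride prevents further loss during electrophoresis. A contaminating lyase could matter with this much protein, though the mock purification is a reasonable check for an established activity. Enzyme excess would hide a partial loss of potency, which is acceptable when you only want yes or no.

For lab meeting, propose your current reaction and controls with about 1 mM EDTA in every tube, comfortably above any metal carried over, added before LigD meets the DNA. If a band still appeared near 34 nucleotides, would it prove removal? Not by itself, because the dangling sugar carries its own 5′ phosphate, and a ligase might join that directly. The resulting strand would contain an abasic site and break in alkali, whereas one sealed after removal would survive.

Leaving out metal and nucleotides also disables the polymerase, so it matters whether anything must be synthesized first. Here every template base is already paired, and the upstream end abuts the downstream duplex. There is nothing to fill, and the lyase is handed the substrate that synthesis would otherwise have produced.

Go ahead, then, with your substrate, incubation and three controls, treating the EDTA as an optional safeguard. Call the batch active if the 19-nucleotide product clearly exceeds that in the buffer and mock lanes, with polymerase β marking its position. Should a longer band appear, count it only if it resists alkali. I am confident this will give you a sound yes-or-no answer.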